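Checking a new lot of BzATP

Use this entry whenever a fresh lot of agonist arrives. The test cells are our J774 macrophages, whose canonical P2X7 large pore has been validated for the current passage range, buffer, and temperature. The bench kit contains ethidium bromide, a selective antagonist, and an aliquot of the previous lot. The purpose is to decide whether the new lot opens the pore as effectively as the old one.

1. Use ethidium alone. Uncharacterized cells need a larger dye such as TO-PRO-3 and an onset comparison, because they can admit ethidium without forming the large pore. These macrophages already have a validated pore.
2. Run matching dilutions of both lots on one plate, since a saturating dose can hide lost potency.
3. Include vehicle and antagonist wells to establish background and receptor dependence.
4. At 20 minutes, count attached cells above the vehicle mean plus three standard deviations. Detaching cells can stain nonspecifically.
5. Accept the lot if the dose-response curves agree within normal replicate variation.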